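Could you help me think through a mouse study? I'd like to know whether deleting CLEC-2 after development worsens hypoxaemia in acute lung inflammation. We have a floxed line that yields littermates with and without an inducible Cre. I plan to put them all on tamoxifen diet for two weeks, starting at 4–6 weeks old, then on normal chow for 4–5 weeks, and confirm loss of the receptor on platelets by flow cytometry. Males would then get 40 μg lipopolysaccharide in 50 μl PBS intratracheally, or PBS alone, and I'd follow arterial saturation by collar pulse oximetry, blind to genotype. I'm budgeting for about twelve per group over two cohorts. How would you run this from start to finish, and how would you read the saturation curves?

Let's start with what separates our groups besides CLEC-2. Tamoxifen can dampen inflammation, but both genotypes eat it, and four to five weeks should clear nearly all of it. To mislead us, a residual effect would have to be large and genotype-dependent, which is unlikely. Cre activation doesn't cancel, since only one group has it, but its toxicity is usually transient. Recovered weights, normal blood counts and matching PBS curves would make it an unlikely explanation.

So we can run your plan. We co-house littermates, track weight on the diet, and confirm receptor loss and platelet counts before challenge. We balance all four groups across both cohorts, using one lipopolysaccharide lot. We shave necks, acclimatise mice to the collars, and record baselines, then measure awake, warm animals daily for about four days, with predefined humane endpoints. Terminal lavage protein, neutrophils and haemoglobin will help explain any difference.

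We expect PBS curves to stay around 95–98%, and lipopolysaccharide curves to dip over roughly one to three days. We test the genotype-by-treatment interaction across time, accounting for cohort. A deeper or longer dip in deleted mice means that CLEC-2 loss worsens hypoxaemia, though it implicates platelets specifically only if the Cre is lineage-restricted.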